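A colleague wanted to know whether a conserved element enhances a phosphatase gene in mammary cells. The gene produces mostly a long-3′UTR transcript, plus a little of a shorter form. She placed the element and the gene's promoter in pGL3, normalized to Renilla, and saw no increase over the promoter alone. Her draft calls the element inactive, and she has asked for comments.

The draft should say that no transcriptional enhancement was detected and processing remains untested. Some enhancers improve cleavage at weak polyadenylation sites, although how commonly is unknown, and pGL3's strong SV40 site leaves little to improve. She should repeat both constructs alongside a pair in which about 100 base pairs surrounding the gene's proximal site replace SV40. A gain confined to that pair points to processing, which reduced read-through would support. She should then delete the endogenous element and quantify isoforms and total mRNA, including when its transcription factors are activated.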